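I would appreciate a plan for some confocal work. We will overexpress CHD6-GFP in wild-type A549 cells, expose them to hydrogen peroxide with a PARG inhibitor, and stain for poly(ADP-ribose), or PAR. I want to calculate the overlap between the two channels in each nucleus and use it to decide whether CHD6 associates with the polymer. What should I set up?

Measure how much PAR the green nuclei contain before calculating overlap. Overexpressed CHD6 lowers peroxide-induced PAR in A549 cells, and your inhibitor will not prevent that. The cells you select may therefore have little signal to overlap with. A poor correlation would not exclude association, and neither would an empty co-immunoprecipitation from those cells.

Prepare CHD6-GFP and GFP-only coverslips. Treat for 1 hour with 5 µM PARG inhibitor, with and without 1 mM peroxide, and image at identical settings. Score only GFP-positive nuclei, since bright untransfected neighbors can make the staining look reassuring. Confirm that peroxide raises PAR in the GFP-only cells.

To answer the association question, provide the polymer externally. Bind biotin-PAR to streptavidin-agarose, quench with biotin and wash. Rotate 5 µL of packed beads with 2 mg of NETN extract containing protease and PARG inhibitors for 2 hours at 4 °C, then wash and blot for GFP. Include biotin-only beads, GFP alone and CHD4.

Use the images to report PAR abundance, and use the bead blot to report association with supplied PAR.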